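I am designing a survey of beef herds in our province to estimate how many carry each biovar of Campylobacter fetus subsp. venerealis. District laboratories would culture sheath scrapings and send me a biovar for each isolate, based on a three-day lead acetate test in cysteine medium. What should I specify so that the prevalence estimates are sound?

Require every laboratory to reread negative strips at five days. Some intermedius isolates are negative on day three, so stopping then inflates venerealis prevalence at the expense of intermedius. The extra two days recover most of them. Have the subspecies confirmed beforehand with both nahE and ISCfe1 PCR, ideally using ISC2 primers. Isolates that stay negative need L-cysteine transporter PCR, with 310 bp counted as venerealis and 714 bp as probable intermedius, noting the negative strip. Put both readings and the PCR results on the submission form, and calculate prevalence from the final assignments.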